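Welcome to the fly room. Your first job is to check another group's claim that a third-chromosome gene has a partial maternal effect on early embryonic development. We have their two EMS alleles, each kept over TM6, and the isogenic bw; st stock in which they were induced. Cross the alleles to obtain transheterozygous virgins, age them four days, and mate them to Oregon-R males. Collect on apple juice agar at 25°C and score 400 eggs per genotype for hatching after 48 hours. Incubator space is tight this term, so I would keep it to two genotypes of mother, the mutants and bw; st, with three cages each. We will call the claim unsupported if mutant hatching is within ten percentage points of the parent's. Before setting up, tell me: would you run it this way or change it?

Much of this we can keep. Combining two independent alleles should complement unrelated recessive EMS hits. Four days is a sensible age, and 48 hours is about twice the normal hatching time, so slow embryos will not be scored as dead. With 400 eggs per genotype, the binomial standard error of the difference is at most about 3.5 points, and three cages let us see additional scatter.

Oregon-R fathers give every embryo a wild-type copy, which isolates the mother's contribution. That suits us if "partial" means that only some embryos fail. If the other group means that a paternal copy rescues them, this cross would hide the effect, so we should confirm their meaning.

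Now consider the control. The parental stock is the natural reference when mutants differ from it only at the gene of interest. Ours have been through balancer crosses and kept as separate stocks, so their X and second chromosomes may no longer be parental, and crossing the two stocks can restore heterozygosity. The bw; st mothers remain fully inbred, and inbred females often lay eggs that hatch poorly. Outcrossed fathers improve the embryo's genotype but cannot repair the mother's. Suppose, purely for illustration, that inbreeding lowers parental hatching to 75%, while the mutation lowers an otherwise healthy 95% to 75%. We would dismiss a real twenty point effect. We do not know that this stock hatches badly, but our rule depends on its not doing so.

Could we use the TM6 sisters instead? They share the background, but the balancer brings its own variants and can affect hatching. Crossing each allele stock to bw; st and taking daughters without TM6 is better. Those mothers avoid the parent's genome-wide inbreeding, yet carry the same parental third chromosome background as the mutants, with one working copy of the gene.

I would therefore change the control to those heterozygous daughters, pooled equally from both alleles, and keep the six cages. Once we have confirmed that the claim holds for wild-type fathers, we can apply the ten point rule. I am fairly confident that this is the safer test of a recessive maternal effect.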